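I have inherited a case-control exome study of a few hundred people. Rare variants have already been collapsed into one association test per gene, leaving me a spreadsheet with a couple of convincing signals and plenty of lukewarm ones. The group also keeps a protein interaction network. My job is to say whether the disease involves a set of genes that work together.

HotNet2 suits this, but it will essentially only sift what I supply. Supplying just significant genes loses power and may not run. Supplying 50 or 100 risks mostly false output, and a local false discovery rate inflection is too fickle to trust.

I'll therefore compute Benjamini–Hochberg q-values and choose network genes below 0.5. Most likely I won't reach 20, and then I'll simply take the network's best 20. They get −log p as heat, and the others get none. That minimum has only simulation behind it, so I'll rerun everything, selection included, on permuted labels.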